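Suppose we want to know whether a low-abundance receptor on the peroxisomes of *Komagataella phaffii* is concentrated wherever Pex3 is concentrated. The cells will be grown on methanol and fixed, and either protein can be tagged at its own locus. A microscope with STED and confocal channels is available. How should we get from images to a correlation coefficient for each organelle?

Choose each channel's tag and mode separately, starting with Pex3-Halo and silicon rhodamine in STED, and receptor-GFP recorded simultaneously in confocal mode. The reasoning runs as follows.

Each reading along a ring is true signal plus noise. Independent noise adds variance without adding covariance. If the marker is measured cleanly, then approximately

observed r = true r × √[S / (S + N)],

where S is the variance of the receptor's true profile and N is its noise variance. When the two are equal, r falls by about 30%. A dimmer receptor can therefore seem less colocalised without moving.

In *Hansenula polymorpha*, HaloTag gives clear Pex3 rings in STED but faint, sparse Atg30, probably because each small spot holds too few molecules. Its general location stays visible, but a profile demands more signal.

Whether the mixed approach carries over to *Komagataella* isn't established, so inspect your receptor's images. Accepting confocal resolution, fit a circle to each STED ring and sample both channels, doubling the band width for GFP. Apply a moving average, then report Pearson's r with receptor intensity.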